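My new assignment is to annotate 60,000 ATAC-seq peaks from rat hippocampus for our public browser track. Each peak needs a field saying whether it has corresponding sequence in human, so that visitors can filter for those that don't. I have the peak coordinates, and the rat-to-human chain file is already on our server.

Visitors will trust every "no," and those chains alone can't justify one. Even permissive liftOver misses regions that an independently built alignment finds, however similar their overall mapping rates. I'll run it at minMatch 0.1 and also search Ensembl's mammalian EPO alignment on matching assemblies, where one rat base aligned to a human base is enough. Success in either earns a "yes." Only failure in both earns "not alignable by either method." That could remove roughly half my negatives, though the estimate is poorly supported for rat, so I'll count them myself.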